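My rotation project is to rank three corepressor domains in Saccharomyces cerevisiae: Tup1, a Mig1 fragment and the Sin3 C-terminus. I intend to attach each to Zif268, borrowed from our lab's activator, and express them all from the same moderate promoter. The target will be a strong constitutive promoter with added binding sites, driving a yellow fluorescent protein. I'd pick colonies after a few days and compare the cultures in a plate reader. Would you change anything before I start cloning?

Put all three domains on TetR. With Zif268, the Tup1 and Sin3 fusions can cripple growth at moderate expression, leaving nothing large enough to pick even after a week. They probably repress genes required for growth at sites you never meant to target. The Mig1 fusion can grow but give a mixture of repressed and unrepressed cells. Your ranking would then confuse corepressor strength with the problems of the binding domain. On TetR, all three allow normal colony growth.

Use Tup1, Mig1 residues 123–504 and Sin3 residues 600–1536. A workable arrangement is to express each fusion from the HAC1 promoter on a centromeric plasmid, against a TEF1 reporter containing four tet operators. Divide the background-corrected fluorescence of that reporter without repressor by its fluorescence with each fusion. Expect Tup1 to exceed 100-fold, Mig1 to be similar, and Sin3 to be less complete.

Use flow cytometry, since a plate reader averages away escaping cells, and check that 50 µM tetracycline restores expression. Clone the TetR series and rank the domains from those distributions.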